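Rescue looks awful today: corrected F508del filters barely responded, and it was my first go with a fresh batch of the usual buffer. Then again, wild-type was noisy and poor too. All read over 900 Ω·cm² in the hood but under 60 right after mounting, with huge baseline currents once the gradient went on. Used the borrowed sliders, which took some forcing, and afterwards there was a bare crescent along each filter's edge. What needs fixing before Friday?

Fix the mounting. The borrowed sliders almost certainly don't fit your inserts and are scraping or crushing the edge of the monolayer. That explains the bare crescent and the collapse in resistance, and a chloride gradient across that hole produces the huge baseline current. Wild-type failed too, so today's run tells you nothing about rescue.

Get sliders made for your exact insert type, since similar looking formats differ in diameter and depth. Check for burrs and swollen or misplaced O-rings. The insert should seat without force. If you can't get the right ones by Friday, borrow time on a compatible rig or keep feeding the cultures and postpone.

Before risking more corrected filters, test the fit with a blank insert and set your offset and fluid resistance compensation. Then mount a spare wild-type in warm, symmetrical buffer. Resistance often reads lower than in the hood, but should stay in the hundreds. Add the gradient only once it is stable, confirm a forskolin response, and inspect the edge afterwards.

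The new buffer is an unlikely culprit because it wouldn't strip a crescent. If resistance still falls with an intact edge, remake it, checking calcium, pH and osmolality. Start Friday's corrector treatment on fresh filters 24 to 48 hours ahead.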